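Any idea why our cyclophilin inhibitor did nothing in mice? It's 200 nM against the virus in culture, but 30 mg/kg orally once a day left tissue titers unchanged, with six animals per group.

My best bet is too little free drug for too much of the day. Many cyclophilin inhibitors are highly protein bound and poorly soluble, and mice may clear them well before the next dose.

Run a small PK study with the same formulation, sampling at about 0.5, 2, 4, 8 and 24 hours with three mice per point. Measure plasma and the target tissue, plus whole blood, since these drugs can partition into red cells. Compare the free trough with the EC90 corrected for binding in your medium, ideally aiming severalfold above it. A low peak calls for a better vehicle, such as a lipid formulation, or parenteral dosing. A good peak with a low trough calls for twice-daily dosing.

If exposure is adequate, test potency in primary mouse cells from the relevant tissue, because cyclophilin dependence varies with cell type. If your mice lack interferon receptors (AG129, for example), compare their cells with wild-type cells, ideally of the same background, since a host-directed drug may need interferon signaling. Activity only in wild-type cells would make the mouse result inconclusive and justify testing in an interferon-competent system. Also check whether your compound inhibits calcineurin, as cyclosporine does, since immunosuppression could cancel the benefit.

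Six per group will usually reveal a tenfold drop but can miss a threefold one. Repeat only once exposure is sufficient, starting treatment at or just before infection, sampling at peak titer and including a known active antiviral. If tolerated doses cannot cover the EC90, move to a better analogue.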